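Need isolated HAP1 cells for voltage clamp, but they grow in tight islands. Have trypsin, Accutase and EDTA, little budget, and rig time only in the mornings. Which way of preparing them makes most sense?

I'd use Accutase the afternoon before, plate very sparsely on coated coverslips, and patch the next morning. That gives the cells time to recover but little time to rebuild islands, and it leaves your whole slot for recording.

For one well of a six-well plate at 50 to 70% confluence, I'd do the following:

- Rinse with calcium- and magnesium-free PBS, then add 0.3 to 0.5 mL of Accutase for about 5 minutes at 37°C. Wait until the islands fall apart with a tap, so the enzyme does the work.
- Add 2 mL of complete IMDM that has equilibrated in the incubator, since it turns alkaline in air. Pipette gently five to ten times. With this further diluted for plating, you can skip the spin.
- Seed about 2,000, 5,000 and 10,000 cells onto separate 12 mm poly-lysine coverslips to find the right density. Slide the plate back and forth, because swirling gathers cells in the middle.
- Plate as late as you can and record 14 to 18 hours later. Some cells will have divided, so choose smooth singles, as pairs can be coupled and clamp poorly.

If clumps survive the pipetting, try a 10 µm nylon mesh and count what comes through before seeding. Its pores are about one cell wide, whereas an ordinary 40 µm strainer passes small clusters.

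If you find mostly pairs the next day, lift the cells first thing in the morning and let them attach for 1 to 2 hours. They will be rounder, which helps with fast currents, but may be more fragile.

Trypsin is a good, cheaper fallback at 0.05% with EDTA for 2 to 3 minutes, quenched with serum and spun gently. Use it with overnight recovery, since it can cleave channels and their accessory subunits. EDTA alone, at about 0.5 mM for 5 to 10 minutes, suits same-day work on protease-sensitive proteins, but tends to leave clumps.

Keep the Accutase in frozen aliquots and don't warm the stock, as it loses activity at 37°C. HAP1 cells are small, so start with 3 to 5 MΩ pipettes and light suction.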